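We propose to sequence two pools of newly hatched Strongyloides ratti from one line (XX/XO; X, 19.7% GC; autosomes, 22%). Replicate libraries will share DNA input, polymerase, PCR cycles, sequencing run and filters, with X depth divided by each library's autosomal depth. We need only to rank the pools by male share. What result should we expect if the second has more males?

Review. Unequal read yield is the obvious concern, but dividing by each library's own autosomes removes it.

These proportions do pass through copying, which can make poorly recovered sequences seem scarce. Real duplication junctions likewise go missing from short reads, probably because they sequence badly. In this worm, females alone can give a ratio near 0.68, probably owing to the AT-richer X. Reports conflict, so anyone quoting a percentage of males must first check a female baseline.

To upset a ranking, however, the loss would have to differ between pools, and yours share both genome and preparation. Multiplying two ratios by the same factor preserves their order. Expect the second pool's ratio to be lower, and compare them directly as proposed.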